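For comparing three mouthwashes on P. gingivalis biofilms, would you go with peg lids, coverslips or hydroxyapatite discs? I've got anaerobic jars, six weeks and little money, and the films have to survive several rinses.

I'd go with peg lids. You can move 96 biofilms between mouthwash and rinses at once, which keeps short exposures accurate and avoids stripping films with a pipette. They also give the most replicates for your money and jar space, provided the plates fit your jars. Hydroxyapatite is better if retention on tooth mineral is central to your question, but costs more per sample. Coverslips are best kept for imaging, as the films slough easily.

Use ATCC 33277 if you can, since W83 forms poor biofilms. Coat the pegs in filter-sterilised saliva for two hours, then stand them in 150 µL per well of fresh culture at OD600 0.1 to 0.2, or lower if the pilot below favours it. Pre-reduced TSB with yeast extract, cysteine, 5 µg/mL hemin and 1 µg/mL menadione is a sensible medium. Incubate at 37°C for 72 hours with an anaerobic indicator, keeping the jar shut.

Dip once in reduced PBS, treat for 60 seconds, then transfer to a neutraliser such as Dey-Engley broth and rinse. Check that it neutralises each product without harming your strain. Include PBS, 0.2% chlorhexidine and sterile controls, with about six pegs per condition. Lay out every plate before opening the jar to minimise time in air.

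For killing, bath-sonicate the pegs into reduced medium for about five minutes and spot dilutions onto supplemented blood agar, allowing a week for colonies. Stain separate pegs with crystal violet for removal, remembering that it also stains dead cells. Treat some sterile pegs with each mouthwash to catch background staining.

Spend the first two weeks reviving the strain and putting untreated pegs through the full rinse sequence, the next three on three independent runs, and the last on final counts. Include pilot rows at OD600 0.01 and 0.03, since heavier seeding can give less 33277 biofilm on plastic coverslips, though coated pegs may differ. Pegs get no help from settling cells, so films may be thin. If the pilot is barely above blank at every density, switch straight to saliva-coated flat-bottomed plates with slow rinses, or pre-grow Streptococcus gordonii on the pegs if a mixed film is acceptable.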